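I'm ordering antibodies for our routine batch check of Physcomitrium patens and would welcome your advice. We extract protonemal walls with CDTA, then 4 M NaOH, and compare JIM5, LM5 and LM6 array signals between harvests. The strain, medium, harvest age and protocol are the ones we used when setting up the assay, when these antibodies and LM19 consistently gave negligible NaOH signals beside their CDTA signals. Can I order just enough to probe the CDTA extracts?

Yes, order for CDTA alone. That choice causes trouble when a plant holds on to its pectin until the alkali step. Spikemosses do this, and their NaOH extracts need the whole pectin panel, including JIM5, which can still recognize homogalacturonan after 4 M NaOH. An untested species or tissue would also call for a look at both extracts.

You have already examined both for this very material under the same conditions, and NaOH contributed next to nothing. Because you included LM19, you also know that the weak JIM5 response was not concealing a pool of de-esterified homogalacturonan in that extract. There is no reason to repeat the exercise for these harvests.

Spot serial dilutions of each CDTA extract with your usual reference sample, and include a control without primary antibody. Probe with JIM5, LM5 and LM6, correct for background, and compare harvests at unsaturated dilutions corresponding to the same starting wall mass. Enter the values in your batch records as relative CDTA-extractable epitope signals.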